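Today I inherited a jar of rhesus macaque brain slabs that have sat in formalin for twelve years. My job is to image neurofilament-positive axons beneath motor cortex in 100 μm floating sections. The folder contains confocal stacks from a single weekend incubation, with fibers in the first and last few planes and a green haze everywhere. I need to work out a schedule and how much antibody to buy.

Stacks like these arise when antibody enters from both faces but scarcely reaches the core, while old tissue supplies its own fluorescence. Optical loss alone would not let the far face brighten again. Repeating the weekend stain would probably miss the same axons.

In archived human brain, renewing the primary often solves this without retrieval or clearing. I will therefore buy enough for three baths at an ordinary 1:200.

First I'll reduce the haze with 18–24 hours of ultraviolet exposure in phosphate-buffered saline. I'll permeabilize for 30 minutes in 0.3% Triton X-100 and block for two hours with 2% horse serum added. Then come three freshly mixed primary baths, each shaken for 72 hours at 4 °C. After washing, I'll give two fresh secondary baths of two hours each at room temperature. That makes roughly eleven days.

I am borrowing mainly qualitative human experience, so I must check it in macaque. I'll compare depth profiles after one, two and three baths, with no-primary controls, and keep the shortest schedule that labels axons evenly.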